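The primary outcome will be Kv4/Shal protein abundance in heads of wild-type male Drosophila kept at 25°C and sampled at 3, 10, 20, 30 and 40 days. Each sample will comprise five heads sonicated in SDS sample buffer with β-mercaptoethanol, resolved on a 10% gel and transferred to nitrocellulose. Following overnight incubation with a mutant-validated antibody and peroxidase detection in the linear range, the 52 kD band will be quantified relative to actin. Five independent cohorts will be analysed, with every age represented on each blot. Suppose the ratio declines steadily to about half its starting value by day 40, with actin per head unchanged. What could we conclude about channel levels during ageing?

We would conclude that Kv4/Shal protein in the heads of these males declines progressively with age, reaching about half its day 3 level by day 40. Because actin per head is unchanged, the falling ratio reflects less channel protein per head.

One alternative is that older flies retain the protein in aggregates that run above the 52 kD band. To explain this result, about half of the starting channel pool would have to become resistant to sonication, SDS and reducing agent. Whole heads go directly into sample buffer, so there is no mild extraction step in which a detergent-insoluble fraction is discarded, and this treatment dissociates most ordinary aggregates. Amyloid-like or covalently cross-linked material can survive it, but nothing here suggests that a normal channel in wild-type flies converts to such forms on that scale. Membrane proteins can also clump during sample preparation, but all ages are handled alike, so that would not be expected to produce a steady age trend. Aggregation is therefore too unlikely an explanation to change our reading.

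The remaining design supports a quantitative interpretation. Validation against the mutant establishes the identity of the band, and detection in the linear range means that half the signal corresponds to about half the protein. Having every age on each blot prevents differences in transfer or exposure from masquerading as ageing. The decline across intermediate ages also shows that the change continues beyond early adult maturation.

We will express each ratio relative to day 3 on the same blot and estimate the age trend with cohort as a blocking factor, treating the five cohorts as the biological replicates. The finding will be reported, with its confidence interval, as an approximately 50% age-related loss of Kv4/Shal protein per head.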